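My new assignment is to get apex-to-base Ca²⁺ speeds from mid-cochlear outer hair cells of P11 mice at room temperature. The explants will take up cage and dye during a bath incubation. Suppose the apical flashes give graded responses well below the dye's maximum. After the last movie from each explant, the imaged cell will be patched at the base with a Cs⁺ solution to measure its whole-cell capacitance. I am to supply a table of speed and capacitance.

The main thing is to place break-in on the timeline, because I need to know what state each cell is in while its signal travels. Outer hair cells loaded through a whole-cell pipette show apex-to-base spread about three times slower than intact cells loaded with AM esters. If the movies were made under those conditions, I could not call the speed a property of the cell.

Here the reagents come from the bath, and the membrane is broken only after imaging is over. Whether the slowing comes from incoming chelator, overall buffering or washout, a pipette cannot affect a movie that is already saved. These are intact-cell speeds, even though every cell ends up patched.

So the ordinary analysis is right. I will use the preflash frames for F₀, calculate ΔF/F₀ pixel by pixel, and lay it out by axial position and time. Then I will fit front position against time and enter the slope in the table beside that cell's capacitance.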